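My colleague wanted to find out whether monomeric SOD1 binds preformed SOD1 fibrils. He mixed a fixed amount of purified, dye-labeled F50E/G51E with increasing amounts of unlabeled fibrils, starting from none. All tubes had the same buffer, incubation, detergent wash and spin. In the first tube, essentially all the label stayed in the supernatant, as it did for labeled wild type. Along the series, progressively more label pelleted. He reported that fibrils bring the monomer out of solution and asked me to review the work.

His reading is sound, and the usual co-sedimentation analysis can go ahead.

The name of this variant did make me pause. When untagged F50E/G51E is overexpressed for 48 hours in HEK293FT cells, it rivals the disease mutant A4V in detergent insolubility with no aggregating partner present. Finding it in such a pellet says little about recruitment, however diffuse its fluorescent fusions appear under a microscope.

Here the protein is purified, a state in which it folds almost normally. More decisively, his series begins with a tube containing no fibrils. The same labeled preparation went through the same handling at the same concentration and stayed dissolved, just like wild type. Unassisted sedimentation therefore cannot explain the other tubes.

He should calculate the fraction sedimented as pellet label divided by the sum of pellet and supernatant label, then plot it against the amount of fibril added, showing the variation between repeats. I see no need for another construct or an additional assay. I would approve the conclusion as a statement about these purified components.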